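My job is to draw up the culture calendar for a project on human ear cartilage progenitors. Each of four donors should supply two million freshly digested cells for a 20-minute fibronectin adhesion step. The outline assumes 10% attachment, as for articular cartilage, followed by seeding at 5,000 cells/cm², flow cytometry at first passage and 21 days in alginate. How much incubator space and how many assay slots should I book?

Every booking hangs on a recovery rate imported from another tissue. When capture depends on something that many kinds of cell can do, the rate reflects the whole population, and may say little about the rare cells being sought.

Nasal septum shows how far off this can be. About half its freshly digested cells can attach to fibronectin in 20 minutes. In culture they can match unattached and unsorted cells in stem cell markers and growth, with no established matrix benefit over unsorted cells. Even for septum, other labs' findings are mixed, so for ear I have only a suspicion. If it holds, I will have booked too little space, and assays that cannot show enrichment.

I'll make the first digest a pilot. Input minus the cells in the pooled supernatant and washes will estimate attachment, and microscope counts should reveal any inflation from handling losses. At 10%, the attached cells need 40 cm², whereas the upper septal planning figure of 70% needs 280 cm². I'll hold room for four T75s per donor, plus controls, until I know.

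Each donor also gets three arms: attached, unattached and unsorted. That makes twelve cultures, compared at equal passage, with an extra cytometry session before culture. Since septal results conflict on collagens and on whether unattached cells are multipotent, I'll book all twelve for alginate matrix, collagen I and II RNA, and three-lineage differentiation.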